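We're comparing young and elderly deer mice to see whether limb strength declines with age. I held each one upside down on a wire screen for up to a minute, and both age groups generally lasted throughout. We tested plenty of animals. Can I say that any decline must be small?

Not yet. A weakened animal may last by keeping still, hooking its hind feet and wrapping its tail, however many you test. Film the screen test and score those behaviours. Then use a single 3 mm rod between posts above padding, where animals must haul up their hindquarters and travel. Record lifting, travel and falls over three 60-second trials, counting arrival at a post as success. This approach comes from one laboratory mouse line and also taxes coordination, so check that your young deer mice can do it after practice.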